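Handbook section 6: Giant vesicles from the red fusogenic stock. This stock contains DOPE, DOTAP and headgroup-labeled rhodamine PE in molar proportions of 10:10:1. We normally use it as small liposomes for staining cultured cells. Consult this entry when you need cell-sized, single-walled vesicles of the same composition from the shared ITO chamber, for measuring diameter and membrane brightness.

1. Set the chamber cooler to 3 °C, because temperature decides the outcome. This much aromatic label promotes nonlamellar structures from about 20 °C upward, probably tying the layers together. Uncooled runs give virtually no GUVs, despite plasma treatment or extra voltage.
2. Apply about 15 µL of 1 mg/mL stock to nitrogen-plasma-cleaned ITO. Evacuate for 15 minutes to remove chloroform.
3. Fit the 1 mm spacer and add 150 mM sucrose, which later helps vesicles sink.
4. Electroform for three hours at a measured 3 ± 1 °C to keep the film lamellar. Work upward from the DOPC amplitude in cold runs, as this mixture needs more.
5. Incubate the viewing glass with 1 mg/mL avidin for 10 minutes, then rinse. This reduces adhesion.
6. Dilute into iso-osmotic glucose and allow 30 minutes at 20 °C. Score only settled GUVs, since multivesicular failures stay afloat. Finished vesicles need no chilling.
7. If you change the formulation, swell matched chambers cold and at room temperature, because this setpoint is empirical and may not carry over.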